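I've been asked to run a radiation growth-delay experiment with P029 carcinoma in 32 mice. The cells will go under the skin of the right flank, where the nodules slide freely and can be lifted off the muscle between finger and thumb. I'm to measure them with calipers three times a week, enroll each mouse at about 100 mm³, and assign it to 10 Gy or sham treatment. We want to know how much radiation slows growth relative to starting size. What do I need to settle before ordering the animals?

The combination of P029, radiation and a 100 mm³ entry size makes me pause. When this line is grown in the cheek, irradiated and followed by one person who can see the previous numbers, a reading of that size often goes with almost no tumor on CT. The calipers also pick up only about 60% of a change in CT volume. For a cheek experiment, I would first want a blinded measurer to distinguish implanted from vehicle-injected mice, and I would want imaging behind any fold-change.

A likely part of that trouble is that a small cheek tumor sits inside muscle, so the jaws close on normal tissue too. My tumors will be on the flank, and I can lift them away from the muscle. I'll be gripping a distinct nodule under a thin layer of skin. Calipers are probably a reasonable default for flank tumors generally, and nothing here gives me cause to depart from them.

My procedure will be the usual one.

1. I'll clip the fur over the site so that the edges are easy to find.
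2. At each session, I'll lift the nodule and measure its longest diameter and the width at right angles, without squeezing. If I feel no nodule, I'll enter zero.
3. I'll calculate volume as length × width² / 2, so a nodule of 8 by 5 mm comes to 100 mm³.
4. As mice reach entry size, I'll randomize them to radiation or sham, balancing starting volumes.
5. I'll keep the same calipers and measurer throughout, with coded cage cards and our approved humane endpoints.
6. I'll plot absolute volumes, divide each by that mouse's starting volume, and compare growth between arms.

I see no need for scanner time or extra vehicle-injected animals. I'll order the 32 mice and enroll by caliper as planned.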